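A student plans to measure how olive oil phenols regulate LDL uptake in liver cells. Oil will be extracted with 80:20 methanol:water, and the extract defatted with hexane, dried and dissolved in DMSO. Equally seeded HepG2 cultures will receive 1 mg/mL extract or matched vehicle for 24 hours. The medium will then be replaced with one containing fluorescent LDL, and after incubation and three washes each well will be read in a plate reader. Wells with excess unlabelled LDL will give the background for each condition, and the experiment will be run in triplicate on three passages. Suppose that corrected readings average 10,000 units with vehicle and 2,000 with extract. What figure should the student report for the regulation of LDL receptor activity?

Let's start with what each well measures. The corrected signal is uptake per cell multiplied by the number of cells left after washing. Dividing 2,000 by 10,000 gives an 80% fall, but we can assign that to the receptor only if both wells end up with similar numbers of healthy cells. Equal seeding guarantees that only at the start.

So what does 1 mg/mL do in 24 hours? Our defatted extract is rich in hydroxytyrosol, tyrosol and secoiridoids such as oleocanthal. If we take a molecular weight of roughly 300 and suppose that just a third of the mass is phenolic, we have about 1 mM. These secoiridoids typically harm cultured tumour cells at tens to hundreds of micromolar, and catechols can also generate peroxide in medium. We should expect substantial killing, with the medium change and three washes removing detached cells. Keeping one cell in five would explain the whole result, and injured survivors would also endocytose poorly.

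Do our controls cancel this? The vehicle matches only the DMSO. Excess unlabelled LDL lets us subtract nonspecific signal, including fluorescence from retained extract, but the specific signal still scales with cell number. Three passages would simply reproduce the loss. We might also wonder about quenching by the extract, but most is removed before reading, so that is a much smaller concern.

The student therefore has no figure to report for receptor regulation. We can say that specific fluorescence per well fell by 80%, most likely largely through toxicity. We should run a dose series, roughly 1 to 100 µg/mL, measure viability by cell counts with dye exclusion, and repeat the uptake assay at doses that leave the monolayer healthy. Then we normalise to cell number or protein, or measure live cells by flow cytometry. Normalising the 1 mg/mL wells alone would not rescue them, because dying cells cannot tell us about specific regulation.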